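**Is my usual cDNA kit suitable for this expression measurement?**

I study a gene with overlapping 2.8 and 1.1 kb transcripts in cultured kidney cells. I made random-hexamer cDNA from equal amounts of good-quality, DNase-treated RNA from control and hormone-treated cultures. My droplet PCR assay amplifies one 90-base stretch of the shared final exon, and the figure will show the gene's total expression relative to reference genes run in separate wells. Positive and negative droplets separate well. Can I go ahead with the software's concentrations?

Yes, you can. Hexamers cause trouble when you identify a transcript by finding several of its regions together in one droplet. Copying it in pieces then makes an intact RNA look fragmented. You are counting a single amplicon for total expression, so nothing in your result depends on distant regions staying connected.

Carry on with the standard procedure.

1. Keep RNA input, kit and reverse transcription conditions the same for all cultures.
2. Include a no-reverse-transcriptase control, since an assay within one exon also detects genomic DNA. Add a no-template control to reveal contamination.
3. Run the cDNA at a dilution that gives plenty of both positive and negative droplets, and set thresholds consistently.
4. Use the software's concentration. It calculates −ln(1 − p), where p is the positive fraction, and divides by droplet volume. This already allows for droplets holding several copies.
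5. Correct for dilution, then divide by the geometric mean of your reference gene concentrations, having checked that the hormone leaves those genes stable.
6. Compare the normalised values across independent cultures, combining technical wells within each culture first.

Reverse transcription yield varies among kits and labs, so check once that a dilution series of your RNA gives proportional counts. The measurements are cDNA copies, which suit a relative comparison without establishing an exact number of RNA molecules. Describe the figure as expression of the shared exon, covering both transcripts together.

If you someday want to tell the forms apart by detecting several regions per molecule, you would need to validate that assay on RNA of known integrity, because labs have mixed results with both one-step and two-step workflows. For the figure you describe, the cDNA in your freezer is suitable.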